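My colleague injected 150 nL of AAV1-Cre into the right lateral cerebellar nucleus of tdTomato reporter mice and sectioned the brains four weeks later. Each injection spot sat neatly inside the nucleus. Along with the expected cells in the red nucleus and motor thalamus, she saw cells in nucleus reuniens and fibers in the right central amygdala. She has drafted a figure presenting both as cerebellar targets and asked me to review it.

Most people would recheck the injection borders, but tidy borders cannot settle this. Virus can reach and directly infect parabrachial neurons, probably along the superior cerebellar peduncle, and those neurons project to both reuniens and amygdala. She should follow the peduncle rostrally, inspect the whole right parabrachial nucleus, and stain for Cre. Nuclei as bright as the injection core suggest direct infection. Animals with substantial infection there, or robust labeling of parabrachial outputs, should be excluded. Both targets remain unresolved until independent evidence, such as retrograde tracing, establishes a cerebellar origin.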